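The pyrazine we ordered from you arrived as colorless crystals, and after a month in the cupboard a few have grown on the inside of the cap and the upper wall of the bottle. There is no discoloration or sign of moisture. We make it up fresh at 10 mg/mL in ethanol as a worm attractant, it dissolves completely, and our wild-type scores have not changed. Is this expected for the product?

Yes, this is expected. Pyrazine sublimes readily at room temperature, and the vapor recrystallizes on cooler parts of the bottle, usually the cap and upper wall. With colorless crystals, complete dissolution and unchanged wild-type scores, there is no reason to replace it or change your preparation.

A few habits will help it keep:

- Tap the crystals down before opening, and clear any from the threads so the cap seals tightly.
- Store it somewhere cool and dry with a steady temperature, since warming and cooling encourage the migration.
- Weigh it promptly into a tube you can cap, and keep the bottle in a sealed outer container away from worms and assay plates, since background odor can affect their responses.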